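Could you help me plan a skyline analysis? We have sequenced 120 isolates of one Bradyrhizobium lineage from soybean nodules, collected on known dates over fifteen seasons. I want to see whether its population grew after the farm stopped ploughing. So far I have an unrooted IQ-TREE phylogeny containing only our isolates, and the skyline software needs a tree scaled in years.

Your tree has no known root, and the skyline depends on node times that follow from it. Root-to-tip rooting, used by TreeTime and rtt, disregards shared ancestry and can choose wrongly. Even clocklike data may then fail diagnostics a fifth of the time or more, though that estimate is simulation-based and may not transfer.

First multiply branch lengths by alignment length to get substitutions. Next fit root and dates jointly with BactDating: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Check the fit in DiagnoDating, and only then compute the skyline and compare it with when ploughing ended.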